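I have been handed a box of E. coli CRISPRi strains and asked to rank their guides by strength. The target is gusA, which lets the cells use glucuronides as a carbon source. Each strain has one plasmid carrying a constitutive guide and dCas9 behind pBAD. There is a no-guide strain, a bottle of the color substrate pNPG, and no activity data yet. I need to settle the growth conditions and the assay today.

My reflex is to add 0.2% arabinose, but I would be feeding sugar to cells while measuring a carbon-utilization enzyme. That dose can hold GusA down without any guide, probably by catabolite repression. Normalizing to an arabinose-treated control would not give me back the range I need for ranking.

Do I need to induce at all? Leak from pBAD can support knockdown of around 100-fold, and a faint dCas9 band would not rule that out. My default will therefore be no arabinose. Since leak varies with copy number, strain and medium, I will pilot it.

First, I will pick a few guides that bind the non-template strand in roughly the first 500 coding bases. Beside them go the no-guide strain, with and without pNPG, and a gusA deletion if I can borrow one. Overnight cultures get diluted 1:50 into LB with antibiotic, 1 mM pNPG and no added sugar, for three hours at 37°C. More pNPG would risk slowing growth.

Next, I will wash off the yellow product, take OD600 and open the cells with SDS and chloroform. The downstream transporter gets silenced too, and I do not want uptake affecting my readings. Each well receives 20 µL of cells and 80 µL of 1.25 mM pNPG in 20 mM HEPES, 150 mM NaCl, pH 7.5. I will follow absorbance at 410 nm once a minute at 37°C.

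My units are 1000 × linear slope per minute / (mL of cells × OD600), and knockdown is the pNPG-grown control divided by the guide strain.

If pNPG lifts the control about a hundredfold and good guides undo most of that, the whole box gets screened without arabinose. If nothing represses well, I can raise arabinose from very low levels, checking that control activity holds at each, or move dCas9 behind the gusA promoter.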